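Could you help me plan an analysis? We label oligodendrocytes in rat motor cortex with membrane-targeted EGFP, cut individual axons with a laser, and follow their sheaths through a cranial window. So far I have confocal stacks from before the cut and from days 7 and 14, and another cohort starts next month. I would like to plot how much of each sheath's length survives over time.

The usual approach is to sum the visible confocal fragments, but this probably exaggerates loss. Sheaths without axons can become bright pieces linked by faint membrane that confocal misses.

Image your next cohort with two-photon excitation at 920 nm from baseline onward, choosing settings that reveal those links. Trace pieces and links together, deducting only retracted ends and signal-free gaps over about 1.5 µm. Plot 100 × current length / baseline length.

Treat your existing lengths as likely lower bounds. The evidence is only qualitative, so check degenerating and healthy sheaths with both modes in one session.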